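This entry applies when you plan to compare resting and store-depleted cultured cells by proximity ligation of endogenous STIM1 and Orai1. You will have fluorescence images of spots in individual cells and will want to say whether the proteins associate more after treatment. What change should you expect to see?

A quick count could wrongly suggest no response, because spots can enlarge without becoming detectably more numerous. Their number can also increase. Findings vary among labs, so establish yours first.

1. Process resting, depleted and single-antibody controls together, ideally three times independently, to judge reproducibility.
2. Match amplification times and avoid saturation, so that spots are comparable.
3. Record count, intensity and mean area (summed spot area ÷ count) per cell, since any might respond.
4. Before the main experiment, make the measure that best separates resting from depleted cells across repeats primary, and report all three.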